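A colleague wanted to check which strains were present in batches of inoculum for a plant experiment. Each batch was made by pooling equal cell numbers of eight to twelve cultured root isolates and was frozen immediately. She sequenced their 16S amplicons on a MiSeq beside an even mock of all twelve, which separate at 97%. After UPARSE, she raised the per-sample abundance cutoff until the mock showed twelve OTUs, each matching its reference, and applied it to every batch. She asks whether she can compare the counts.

Her approach is reasonable, and she can proceed. Tuning a cutoff on an even mock causes trouble when the other samples contain rare true members, as soil, roots and faeces do. The mock's abundant species survive while those rare organisms are discarded. Such samples call for a mild starting filter, judged on the samples themselves as well.

These batches, though, were pooled in equal amounts from the mock's own isolates and frozen before any could outgrow the others. Every intended member should be about as abundant as it is in the mock, or more so. There is no tail of rare members for her cutoff to remove, and differences in extraction or 16S copy number affect the mock similarly.

She has also confirmed that the twelve retained OTUs are the right twelve, and nothing here calls for replacing UPARSE. She should keep the cutoff, rarefy to equal depth, and compare each batch's count and strain list with its recipe. Her report should state the threshold and that it was calibrated on the mock.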